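Why might a large reading mean little? In outdoor grass pots, fungal DNA classed as "plant pathogen" can rise because of a single fungus that probably attacks moss. The sum then suggests a danger to the grass that may not exist.

In dilute bacterial communities, nitrite is used to track benzene breakdown, but it can appear while the benzene is still untouched. Other residents are probably living on medium additives. In each case, a bystander's contribution gets booked to the subject.

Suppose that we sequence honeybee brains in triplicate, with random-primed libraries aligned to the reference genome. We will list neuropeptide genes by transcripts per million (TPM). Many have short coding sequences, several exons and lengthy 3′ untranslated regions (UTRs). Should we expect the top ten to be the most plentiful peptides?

Expect possible false leaders, because this score also merges the subject with bystanders that can outweigh it. Coding reads match the grass pathogens or benzene degraders, and UTR reads match the other organisms, although the resemblance is only one of accounting. In ant glands, an unexplained surplus of UTR reads can give a barely produced peptide a very high TPM. Whether this affects our bee genes has to be checked, so rank on coding coverage and examine the reads.

1. Verify each coding sequence against the alignments.
2. Divide aligned bases within it by its length, excluding UTRs.
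3. Normalise to the summed depth of all coding genes, and rank replicate means.
4. Compare with TPM. Even coverage should give similar rankings.
5. View each leader, confirming reads over the mature peptide. Where UTR reads account for a higher TPM rank, use the coding rank.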